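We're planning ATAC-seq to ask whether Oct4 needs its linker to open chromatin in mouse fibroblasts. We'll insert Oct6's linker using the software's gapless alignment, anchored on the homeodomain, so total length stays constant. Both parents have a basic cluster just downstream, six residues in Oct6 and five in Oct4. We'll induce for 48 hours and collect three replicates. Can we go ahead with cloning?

One of your junctions lies where the part under test meets a part with another job. An intervention at such a place easily changes both, and the whole loss gets entered under the name of the intended target. Brain imagers meet a similar difficulty when they dissolve lipids out of fixed tissue to measure their contribution to MRI contrast. The tissue swells as well, diluting what remains, so the estimate is probably too high.

Your unplanned change is to the DNA-binding cluster. Six residues can't align with five without a gap, so the software calls Oct6's first arginine linker. Sites that stay closed might then reflect that arginine, and you'd overstate the linker's role. In reprogramming it apparently removes all remaining activity, although the evidence is narrow and may not extend to accessibility.

Revise the junction before cloning. Align the complete clusters at both ends, opening a gap inside Oct4's. Finish the donor segment just ahead of Oct6's cluster and pick up at the first residue of Oct4's, giving up constant length. Keep your present design as a comparison, express both at wild-type levels, and attribute to the linker only the accessibility losses that they share.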